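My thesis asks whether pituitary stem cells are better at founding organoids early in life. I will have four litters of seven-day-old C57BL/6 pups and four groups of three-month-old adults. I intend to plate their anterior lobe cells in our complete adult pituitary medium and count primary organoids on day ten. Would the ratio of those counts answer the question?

Using the standard medium for everyone looks fair, but it lowers pup yield while leaving adult yield without detectable change. Your ratio would understate an advantage that reaches about fortyfold in a simpler medium.

Halve each of your eight preparations. Grow one half in complete medium and the other in supplemented serum-free base containing 200 ng/ml RSPO1, 50 ng/ml EGF, 10 µM SB202190 and 100 ng/ml cholera toxin. Keep seeding identical and count all halves on day ten, unpassaged. Stain the starting suspensions for SOX2, then calculate organoids per cell and per SOX2-positive cell plated. Expect about a tenfold advantage per stem cell in the simpler medium.

Why the richer recipe does worse is unsettled. Neonatal stem cells express more Fgf10, Igf1 and noggin mRNA, so adding those factors might push them into excess. Alternatively, nicotinamide, A83-01 or the combined additives might inhibit the cells directly. Your split cannot distinguish these explanations, and neither changes the plan. Present both media, and build the chapter on the simpler one.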